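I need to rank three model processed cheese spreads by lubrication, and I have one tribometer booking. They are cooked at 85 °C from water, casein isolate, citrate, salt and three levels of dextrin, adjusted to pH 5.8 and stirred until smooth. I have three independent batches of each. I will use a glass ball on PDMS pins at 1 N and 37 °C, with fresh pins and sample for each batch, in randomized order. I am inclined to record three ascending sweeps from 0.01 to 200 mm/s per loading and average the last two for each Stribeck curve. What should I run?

Averaging the last two sweeps assumes that the first only runs in the contact and that the spread stays the same afterward. I am not sure it will. These are thick casein pastes, and at 200 mm/s the ball may push material away faster than it flows back. The slow end of each sweep also leaves time for drying at 37 °C. Sweeps two and three could therefore describe a starved contact or a concentrated protein residue.

That matters because dextrin will probably change both consistency and water retention. The spread that flows back most readily could show the lowest friction and pass for the best lubricant. Agreement between the last two sweeps would not reassure me, since a stable residue could repeat as well as a properly run-in contact. Independent batches would reproduce the same bias.

Carryover and pin wear between samples are already covered by fresh pins, and randomizing handles drift through the booking. Viscosity will shift the curves along the speed axis, but that is a real part of how these spreads lubricate at a given speed. Casein adsorption is also legitimate behavior. What I need to separate is a lasting change in the surfaces from loss or drying of the sample, and replenishing the spread on used pins should largely do that.

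I will run all nine loadings as planned, with the chamber covered and humidified. On the first loading of each formulation, I will replace the spread after sweep three, keep the same pins, and record one more sweep. If it matches sweeps two and three within their scatter, I will average those as intended. If it returns toward sweep one for any formulation, I will rank all three on their first sweeps and report the later ones separately as the behavior of worked material.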